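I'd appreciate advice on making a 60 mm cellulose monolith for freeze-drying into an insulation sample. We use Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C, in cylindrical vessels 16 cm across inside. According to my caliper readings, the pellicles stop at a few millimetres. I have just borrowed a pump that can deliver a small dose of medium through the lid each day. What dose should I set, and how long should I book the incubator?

Set about 20 mL daily, but install an anchor first. However gentle the pump, added medium can submerge a floating pellicle as it becomes heavier. Replacement pellicles then form above it without bonding, which would ruin your monolith.

1. Buy woven stainless steel mesh with an aperture close to 1 mm. The cellulose must penetrate it to hold. It won't take hold in 0.2 mm mesh, and 2 mm mesh retains more of your harvest. This size is a working choice, so check grip and peeling in a spare vessel.
2. Suspend it rigidly and horizontally from the rim, with comfortably more than 60 mm of headspace. Pour in inoculated medium until the meniscus meets it.
3. Start pumping after the first pellicle has formed in the mesh, and never raise the mesh. Over your roughly 200 square centimetres, each dose adds 1 mm.
4. Record thickness daily. Should liquid appear between layers, inspect the attachment, then lower the dose if medium still pools.
5. Book about eleven weeks. Before freeze-drying, peel, wash and section the piece vertically to confirm that its laminations are bonded.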